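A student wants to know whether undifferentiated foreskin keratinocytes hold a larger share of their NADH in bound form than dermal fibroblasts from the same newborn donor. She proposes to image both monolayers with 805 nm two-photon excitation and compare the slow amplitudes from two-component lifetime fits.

**Why could excellent fits mislead her?**
Moving from 725 to 810 nm raises keratinocyte mean lifetime roughly one and a half times, with no clear counterpart in fibroblasts. Keratin plausibly masquerades as bound NADH.

**How should she check?**
She should reimage fields of both types at 725, 750, 780, 810 and finally 725 nm, with equal buffer, power and pulse width and similar counts. A keratinocyte-specific rise flags trouble without naming its source.

**What should she then do?**
She should try 725 nm, a reasonable but unvalidated remedy, present ratios as apparent, and verify differences by measuring respiration.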